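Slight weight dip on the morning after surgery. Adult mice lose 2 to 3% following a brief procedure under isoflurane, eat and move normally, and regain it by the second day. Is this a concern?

No, a 2 to 3% dip that resolves by the second day is normal after brief surgery under isoflurane. That is about 0.5 to 0.75 g in a 25 g mouse, similar to ordinary daily fluctuation, and mostly reflects briefly reduced eating and drinking.

Carry on with your usual analgesia and checks, weighing at the same time each day. Contact the vet if loss reaches about 10% (or your protocol's limit), continues beyond 48 hours, or comes with hunching, inactivity or wound problems.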